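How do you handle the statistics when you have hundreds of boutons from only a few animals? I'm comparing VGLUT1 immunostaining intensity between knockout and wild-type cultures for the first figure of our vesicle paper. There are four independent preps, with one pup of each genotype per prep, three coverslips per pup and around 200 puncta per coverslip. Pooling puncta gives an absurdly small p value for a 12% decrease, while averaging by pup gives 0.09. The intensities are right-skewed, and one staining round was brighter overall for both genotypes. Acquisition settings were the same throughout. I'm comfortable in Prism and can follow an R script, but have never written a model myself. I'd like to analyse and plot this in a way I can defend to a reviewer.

Treat the pup as your replicate and pair by prep. Log-transform the background-subtracted intensities, average by coverslip and then by pup, and run a paired t test on the four pairs in Prism. Logs handle the skew, and pairing removes the brighter round, provided each pair was stained together. Pooling puncta is pseudoreplication.

Back-transform the difference and report the percentage change with its 95% confidence interval. Show a SuperPlot, with faint coverslip means behind pup means, coloured and joined by prep. A mixed model would give much the same answer with this balanced design.

If your 0.09 was unpaired, pairing may sharpen it. If the interval still includes no change, say so, and if the claim matters, fix the number of additional preps by power calculation before collecting more.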